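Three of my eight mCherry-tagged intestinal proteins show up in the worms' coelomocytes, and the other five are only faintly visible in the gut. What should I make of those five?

Treat those five as unresolved. Coelomocyte signal is good evidence that the other three reach the body cavity, provided the coelomocytes aren't expressing the tag themselves, but its absence means little when the source is faint.

I'd consider these explanations, in this order:

- Expression may simply be low. Check published expression data for the peak stage, and look at day 2 or 3 adults, whose coelomocytes have had longer to accumulate mCherry. If necessary, use a strong intestinal promoter such as vha-6, remembering that overexpression can alter sorting.
- They may be secreted into the gut lumen, where defecation clears them about once a minute. This is especially plausible for digestive enzymes, lysozymes and lectins. Look for luminal signal in freshly mounted worms, or slow clearance with aex-5 RNAi.
- They may stay in or on the intestinal cells. Check for a signal peptide, transmembrane segment, GPI anchor or ER retention signal, and look for a consistent pattern by confocal.
- The tag may disrupt folding or targeting. Make sure it doesn't precede the signal peptide, and try the other end of the mature protein with a flexible linker.

First, image all five beside age-matched untagged worms and one of your positives at identical settings. Gut granules autofluoresce, increasingly with age, so the faint signal may not be mCherry at all. Then run an anti-mCherry western on 100 to 200 adults per lane. Little or no fusion suggests low expression or rapid loss, while a clear full-length band makes localization worth pursuing. Include your three positives, since cleaved mCherry also accumulates in coelomocytes.

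For any that remain ambiguous, cross into a cup-4 mutant, where coelomocyte uptake fails and secreted protein builds up in the body cavity. If that is also negative, record them as "not detected in the body cavity", which leaves luminal secretion open.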